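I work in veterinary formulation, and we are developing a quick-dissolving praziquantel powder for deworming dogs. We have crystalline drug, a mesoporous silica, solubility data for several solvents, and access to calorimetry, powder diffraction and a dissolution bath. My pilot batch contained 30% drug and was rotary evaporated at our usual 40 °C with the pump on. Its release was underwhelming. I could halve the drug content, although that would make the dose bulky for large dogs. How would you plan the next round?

Hold the content at 30% for now and test hotter evaporation. Removing solvent cool can leave crystals and slow release even when the silica has room to spare. Hot solvent probably keeps the drug in solution long enough to be adsorbed. That explanation is inferred, and the support comes only from small-scale work with fenofibrate and a single silica, so include a cool control.

1. Pick a solvent that dissolves praziquantel well, and check by assay that the drug survives boiling in it. If it degrades, move to a lower-boiling solvent or the hottest conditions it tolerates.
2. Prepare two identical flasks, for instance with 1.5 g of drug fully dissolved in about 60 mL, followed by 3.5 g of silica. Evaporate one as you did before.
3. Run the other at atmospheric pressure, vented and turning at about 50 rpm, with the solvent at its boiling point. This is the change that counts. Keep the pump off, since vacuum lowers the boiling temperature however hot the bath is. The liquid should disappear within roughly 30 minutes.
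4. Then give both powders 30 minutes below 10 mbar and test for residual solvent. No best temperature is known for this stage, so use the same one for both.
5. Look for crystals with calorimetry and diffraction together, as diffraction may find traces that the thermogram hides.
6. Measure non-sink dissolution even if both look amorphous, sampling for two hours in case the drug precipitates. Compute f2 = 50 log10[100/√(1 + D)], with D being the mean squared gap in percent released over the time points. A result under 50 marks the curves as different.
7. Adopt the better process, and only then decide the drug content. Store closed vials for eight weeks at 40 °C and 75% humidity, repeat both crystal checks, and step the loading down if crystals develop or release remains inadequate.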